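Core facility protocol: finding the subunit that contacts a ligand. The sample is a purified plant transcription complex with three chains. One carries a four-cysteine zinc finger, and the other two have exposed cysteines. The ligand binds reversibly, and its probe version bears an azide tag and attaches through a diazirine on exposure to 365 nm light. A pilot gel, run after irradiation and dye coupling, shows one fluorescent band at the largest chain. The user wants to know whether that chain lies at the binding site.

Check the attachment chemistry first. Zinc-activated probes of the rabeprazole type form disulfides that neighbouring thiols can break or transfer, so they require N-ethylmaleimide during a short labelling reaction. This probe attaches by diazirine photochemistry and forms no disulfide. The zinc finger and exposed cysteines therefore give no reason to block thiols beforehand, and the standard order applies.

1. Dilute the complex to about 0.2 mg/mL in a buffer that keeps it folded. Omit chelators, which could disturb the finger, and reductants, which can damage the azide.
2. Add probe at a concentration near its dissociation constant and leave it in the dark for 15 minutes. This lets it bind the unmodified protein. Prior alkylation could alter the pocket for no benefit.
3. Prepare matching tubes with no probe, with no irradiation, and with a large excess of parent ligand. These reveal dye background, light-independent attachment and nonspecific crosslinking, respectively.
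4. Irradiate on ice at 365 nm for the time established for the lamp. Cooling limits heat damage while the probe becomes fixed to nearby residues.
5. Add iodoacetamide to 10 mM and incubate for 30 minutes at room temperature in the dark. This reduces side reactions between thiols and the strained alkyne dye. Blocking at this late stage is adequate because the crosslink cannot migrate by disulfide exchange.
6. Couple the dye by copper-free click chemistry, treating all tubes identically so that their intensities can be compared.
7. Run an ordinary reducing gel, which the crosslink tolerates. Scan the fluorescence, then stain for total protein to check loading.

If the band requires light and fades with competing ligand, report the largest chain as lying at or near the binding site. A dark neighbour could still contribute to the pocket, since crosslinking depends on where the diazirine points.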